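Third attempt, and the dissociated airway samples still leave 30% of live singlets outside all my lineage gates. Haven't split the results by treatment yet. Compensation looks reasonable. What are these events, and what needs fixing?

They are most likely epithelial cells that your panel misses, though I can't name them without knowing your markers. Split the existing files by treatment first. If the excess is mainly in treated samples, suspect marker loss or a changed cell state. If controls also sit near 30%, work through these causes.

1. The panel may have gaps. Suprabasal and intermediate cells are often dim for both basal and luminal markers, and ciliated cells can lose cilia during dissociation. Check whether the events trail off a known population, then add intracellular KRT5, SCGB1A1 and FOXJ1.

2. The enzyme may be stripping epitopes. Compare your digest with a shorter one or Accutase on matched samples, and switch if the missing fraction shrinks.

3. Gates may be too tight or staining too weak. Titrate antibodies, reset boundaries with fluorescence-minus-one controls, and check permeabilisation for intracellular markers.

4. Some events may be debris or non-epithelial cells. Anucleate fragments can pass as live, so backgate on scatter and require a nuclear stain. For tissue or brushings, add EpCAM, CD45 and CD31, remembering that basal cells can be EpCAM-dim.

If that doesn't settle it, sort the negative events onto a slide and stain them alongside an undissociated sample. Meanwhile, report them as unassigned, because dropping them inflates every other lineage.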